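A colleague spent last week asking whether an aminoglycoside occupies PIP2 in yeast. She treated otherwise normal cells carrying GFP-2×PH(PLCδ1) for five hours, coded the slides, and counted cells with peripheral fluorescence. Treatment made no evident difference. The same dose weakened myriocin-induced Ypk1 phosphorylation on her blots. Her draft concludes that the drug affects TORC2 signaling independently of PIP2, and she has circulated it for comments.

Every cell she imaged began with its full complement of PIP2. Under that condition, the tandem PH probe can hold its position despite a biologically active binder, probably because it keeps the drug off the lipid. Her counts therefore cannot establish independence from PIP2, and her blots are compatible with reduced availability.

She should repeat the imaging with some of the lipid removed. Raffinose-grown cells carrying inducible myristoylated p110α or its kinase-dead version should receive 2% galactose for five hours, with or without drug. The essential check is that active enzyme alone reduces labeling only partway. The CAAX form removes too much. If the drug costs the active strain more percentage points of labeled cells than the control, that supports reduced availability.

For evidence free of the probe, she should spot soluble p110α and kinase-dead strains on the same galactose plates at a tolerated dose and look for selective inhibition. None should carry kanMX, which can confer aminoglycoside cross-resistance.

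Probe competition remains an inference from one compound, and claiming sequestration would also require measuring total PIP2.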